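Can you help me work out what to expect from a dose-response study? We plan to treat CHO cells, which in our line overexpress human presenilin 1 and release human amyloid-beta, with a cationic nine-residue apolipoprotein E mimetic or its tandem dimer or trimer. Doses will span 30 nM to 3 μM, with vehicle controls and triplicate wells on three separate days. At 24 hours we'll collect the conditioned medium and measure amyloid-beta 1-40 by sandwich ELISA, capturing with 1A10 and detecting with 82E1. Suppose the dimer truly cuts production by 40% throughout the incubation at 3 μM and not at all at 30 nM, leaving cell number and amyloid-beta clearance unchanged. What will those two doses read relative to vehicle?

This sandwich recognises the two ends of amyloid-beta: 1A10 captures the C-terminus ending at residue 40, and 82E1 detects the free N-terminus. The signal therefore tracks intact 1-40 accumulated in the medium. With clearance and cell number unchanged, accumulation scales directly with production.

At 3 μM, leftover dimer could outnumber amyloid-beta by roughly a thousandfold or more, so could it hide the analyte? It would have to bind tightly enough at one end to compete with a high-affinity antibody. A short cationic peptide resembles neither epitope, and any association with amyloid-beta is likely to be weak and reversible. Sample dilution weakens it further, and washing removes free peptide before detection. Appreciable masking is unlikely.

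Assuming you dose in fresh medium and read within the standard curve, 3 μM should give about 60% of vehicle, and 30 nM about 100%. Normalise to each day's vehicle and treat the three days as your replicates. With typical scatter of roughly 10%, that drop should be clear.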